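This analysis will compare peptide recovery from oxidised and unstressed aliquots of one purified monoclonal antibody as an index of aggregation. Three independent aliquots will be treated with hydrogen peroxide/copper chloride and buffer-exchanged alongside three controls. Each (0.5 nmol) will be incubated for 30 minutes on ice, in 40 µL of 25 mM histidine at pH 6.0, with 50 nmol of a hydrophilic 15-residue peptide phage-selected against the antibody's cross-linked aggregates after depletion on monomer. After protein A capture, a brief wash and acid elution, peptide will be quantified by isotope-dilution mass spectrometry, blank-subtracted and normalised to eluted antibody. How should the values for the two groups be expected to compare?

Let's start with what is in the tube. We have 12.5 µM antibody and 1.25 mM peptide, so peptide supply will not limit binding. Copper and peroxide commonly produce aggregates, including covalently linked ones, and selection with monomer depletion should favour surfaces that are scarce in the control. We then need those complexes to survive capture and washing.

Protein A capture is designed around a native Fc, and oxidation of methionines near its binding site weakens the interaction. Could we lose precisely the molecules we want? To erase the difference, we would have to lose nearly all the peptide-binding aggregates while recovering monomer. Oxidised IgG generally still binds protein A, however, and aggregates offer several Fc regions, so partial loss is more likely. Normalising to eluted antibody corrects for overall recovery, although it cannot correct selective loss or precipitation.

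Next, the peptide was selected on cross-linked aggregates, and we are asking it to recognise oxidised ones. If it recognises only a cross-linker adduct, we will get no increase. But aggregates of the same antibody can share exposed, non-native surfaces, and copper oxidation supplies both structural disruption and cross-links. At least partial recognition is reasonable, though the number of sites per aggregate may differ.

Finally, we have a hundredfold peptide excess, so just 0.1% carryover would contribute 0.1 mole per mole of input antibody. That could obscure a small signal. Washing a hydrophilic peptide away and subtracting the blank should remove much of it, and residual carryover alone would not favour the oxidised group if antibody recoveries are similar.

We should expect more peptide per eluted antibody from the oxidised aliquots, with the controls giving a low baseline. We cannot predict the fold increase, and should treat it as a relative index of captured, peptide-binding aggregates. Converting it to a percentage aggregated would require calibration against an independent measurement such as size-exclusion chromatography.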